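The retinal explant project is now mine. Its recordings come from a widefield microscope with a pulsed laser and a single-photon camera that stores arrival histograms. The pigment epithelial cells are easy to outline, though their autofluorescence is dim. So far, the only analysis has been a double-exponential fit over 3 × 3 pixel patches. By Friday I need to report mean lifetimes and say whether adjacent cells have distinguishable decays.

I should merge each cell's interior histograms, then fit once by maximum likelihood, requiring 300 photons. Patches may miss the thinly populated tail on a camera too, so I anticipate longer mean lifetimes. Because laboratories disagree, and counts and fitting method can affect the increase, I will measure it against patch fits of identical cells.

Individual components will stay too unstable for distinguishing neighbors. For that I will use phasors, weighting each merged histogram by cos(ωt) and sin(ωt), summing, and dividing by total counts, with ω equal to 2π times our pulse rate.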